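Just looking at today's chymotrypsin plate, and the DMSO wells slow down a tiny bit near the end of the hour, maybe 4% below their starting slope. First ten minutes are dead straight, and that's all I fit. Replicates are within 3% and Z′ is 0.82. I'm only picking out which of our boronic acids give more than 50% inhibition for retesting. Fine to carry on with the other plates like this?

Yes, carry on. You're fitting only the straight first ten minutes, and a Z′ of 0.82 with replicates within 3% is ample for a 50% cutoff. A 4% drop in slope after an hour is ordinary, usually from slight substrate depletion or loss of enzyme activity, and doesn't affect your initial rates.

Keep the fitting window and preincubation time the same throughout, and normalise each plate to its own DMSO wells. Some boronic acids bind slowly, so since you have the full hour recorded, glance at the inhibitor traces and add any that flatten markedly later on to your retest list.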